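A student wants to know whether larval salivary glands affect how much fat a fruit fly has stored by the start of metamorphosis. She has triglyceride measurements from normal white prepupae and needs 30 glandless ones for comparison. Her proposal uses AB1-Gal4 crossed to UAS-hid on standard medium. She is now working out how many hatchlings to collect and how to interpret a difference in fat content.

Question 1. What must change before she can measure any fat?

She needs a different driver. Like C147, T155 and 34B, AB1 produces no surviving larvae with hid, probably owing to expression in vital tissues. GawB-derived hsp70-Gal4, used without heat shock, is active in the glands and can remove them while permitting pupariation.

Question 2. How should she obtain comparable groups?

She should cross that driver to nuclear GFP with and without hid, confirming absent glands with hid and gland-only fluorescence in every control instar. Both groups belong at 25°C, never reaching 30°C, because heat can activate Gal4 everywhere. Both need fresh, moist paste of roughly equal parts dry yeast and water. Soft food supports glandless larvae, and different diets would confound fat content. She needs at least 30/p hatchlings, where p is the lower confidence limit of her pilot's pupariation fraction.

Question 3. Would lower triglyceride prove that the glands regulate fat storage?

It would not. Poorer feeding or unnoticed ablation of dispensable tissues could contribute. Developmental delay and survival are also uncharacterised, so she should record both and compare animals at the same stage.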